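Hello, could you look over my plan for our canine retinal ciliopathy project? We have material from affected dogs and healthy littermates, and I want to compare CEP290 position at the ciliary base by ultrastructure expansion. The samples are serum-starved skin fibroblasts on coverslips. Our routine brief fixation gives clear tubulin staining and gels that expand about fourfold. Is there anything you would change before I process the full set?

I would proceed with your routine. Dog retinal tissue needs extended fixation, 3 hours in 4% paraformaldehyde and then 24 in 2%, when photoreceptor outer segments must survive expansion. Fibroblasts have no outer segments, so there are no such membrane stacks to protect, and cultured cells may not tolerate that much crosslinking equally well.

Fix affected and control coverslips briefly in the same session, then process them together. Record each gel's expansion factor, stain for tubulin and CEP290, and compare positions after correcting for that factor.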